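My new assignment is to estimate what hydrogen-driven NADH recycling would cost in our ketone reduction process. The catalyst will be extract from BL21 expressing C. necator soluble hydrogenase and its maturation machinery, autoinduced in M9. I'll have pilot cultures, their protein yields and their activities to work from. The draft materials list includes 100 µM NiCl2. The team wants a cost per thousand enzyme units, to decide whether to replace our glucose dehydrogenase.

My cost will depend on units per litre, so I need to settle the nickel first. This enzyme gets enough from 1 µM in M9 autoinduction. At 25–100 µM it gains nothing or loses activity, and the loss is substantial with the permease HoxN1. Pricing the draft recipe could make us reject a useful catalyst.

I also need our own numbers, because labs disagree on the dose. The IPTG-induced regulatory hydrogenase improves up to 100 µM, albeit with little replication and no comparison against 1 µM. No one has established why the systems differ.

First I'll confirm that the strain expresses C. necator HypA, HypB and HoxN1, and add whatever is missing. The permease is worth a factor of two to three at 1 µM. Extra nickel can't replace it, and only partly rescues a strain lacking all three.

Next come triplicate pilots at 0, 1, 25, 100 and 500 µM NiCl2. The base will be M9 containing 0.1% glucose, 2% glycerol, 0.8% lactose, 5% LB, 100 µM ferric ammonium citrate and 1 µM riboflavin. I'll keep them at 22–25°C and collect cells 36–40 hours after inoculation, checking several times and noting final optical density.

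To keep the enzyme stable, I'll lyse under argon with 50 mM succinate. I'll follow H2-dependent NAD+ reduction anaerobically, with 5 µM NADH so that there is no activation lag, and calculate units per milligram. Low values across the board would send me back to induction, iron, harvest and lysis. If HoxN1 isn't in yet, I'd try it with a new dose series.

Cost per thousand units is then 1,000 times the cost per litre, divided by units per litre. I'll base it on 1 µM if activity is already maximal there, and otherwise on the lowest dose with full activity and acceptable growth.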